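Eighteen hours after cells are loaded with a fluorescent form of the lipid sulfatide, its breakdown products are largely out in the medium. I note that anyone who extracts only the cells will underestimate how much was broken down.

My other reading concerns retinas, which lose some of their thinly populated border when dissected for mounting. Cell density in the remainder then reads high. In each case, what gets thrown away is unlike what gets kept.

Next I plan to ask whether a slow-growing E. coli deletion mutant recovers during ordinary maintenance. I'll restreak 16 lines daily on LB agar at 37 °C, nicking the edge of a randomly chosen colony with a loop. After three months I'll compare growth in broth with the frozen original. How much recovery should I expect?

I too would be keeping one locality, and inheriting whatever is peculiar to it. The colony's interior would go the way of the medium and the retinal border. In E. coli, edge picking produces faster but less stress-tolerant lines than centre picking, probably because the edge rewards rapid division. I can't predict a size for this mutant, but I suspect I'd see extra recovery and mistake it for the strain's usual behaviour.

Where I put the loop is a selection in its own right. I'll therefore transfer the full colony into 1 mL of sterile buffered saline, vortex until smooth, and streak from there each day. A few edge-picked lines alongside should recover faster if my suspicion is right.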